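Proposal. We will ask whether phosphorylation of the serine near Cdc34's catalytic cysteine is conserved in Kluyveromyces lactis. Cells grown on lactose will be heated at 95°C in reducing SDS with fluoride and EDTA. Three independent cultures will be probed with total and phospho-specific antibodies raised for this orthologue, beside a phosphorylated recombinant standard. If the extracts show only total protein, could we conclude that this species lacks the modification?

Review. The claim would rest on an absence seen after a single kind of sample preparation. Recovering a protein doesn't establish that its modification is still detectable, and a standard added at the gel says nothing about earlier losses. All three cultures would share any such loss, so an extraction artefact could be published as an evolutionary difference.

In Saccharomyces cerevisiae, heating cells in SDS can abolish the signal from the corresponding site, serine 97, while total Cdc34 persists, and fluoride and EDTA don't prevent this. The evidence is limited to one antibody and the cause is unknown. For K. lactis it is therefore only a suspicion, though one that is cheap to check.

Please split a culture and snap-freeze both pellets. Process one as proposed. Disrupt the other with 0.5 mm glass beads in cold buffer containing 1% Triton X-100, 50 mM NaF, 5 mM EDTA and protease inhibitors, or in 8 M urea if you need denaturing conditions. Keep this extract unheated, and compare 50 µg of each on one gel. A band unique to bead lysis would overturn the negative, provided it proves specific, for example by shifting when the protein is tagged and vanishing with phosphatase. If neither gives a band, spike the standard in before lysis and check its recovery before turning to enrichment.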